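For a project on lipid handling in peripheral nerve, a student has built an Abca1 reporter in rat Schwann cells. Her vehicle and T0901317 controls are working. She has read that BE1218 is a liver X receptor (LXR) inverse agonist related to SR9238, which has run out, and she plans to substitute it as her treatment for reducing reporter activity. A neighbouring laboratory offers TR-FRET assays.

Question 1. Do the description and family resemblance justify the substitution?

They do not, because close analogues can favour different receptor-coregulator complexes. In astrocytoma cells, BE1218 behaves as a partial ABCA1 reporter activator, while SR9238 and GSK2033 are suppressors. The evidence comes from tumour lines and disagrees with earlier descriptions, so its direction in Schwann cells remains open.

Question 2. What measurement should decide?

She should titrate BE1218 in her Schwann cells and usual medium, beginning at or below 1 µM, with both controls. She then computes 100 × (compound − vehicle)/(T0901317 maximum − vehicle). The substitution works only if the value at her working concentration is negative beyond replicate error, with healthy cells and reduced endogenous Abca1 transcripts. A positive plateau below the reference would make it a partial agonist.

Question 3. What can the neighbours contribute?

They can measure SRC1 coactivator recruitment to each isoform, with recruitment to LXRβ supporting an activator assignment. Efficacy must still come from her cells. Corepressor displacement alone would mislead, since SR9238 displaces corepressors yet suppresses transcription.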